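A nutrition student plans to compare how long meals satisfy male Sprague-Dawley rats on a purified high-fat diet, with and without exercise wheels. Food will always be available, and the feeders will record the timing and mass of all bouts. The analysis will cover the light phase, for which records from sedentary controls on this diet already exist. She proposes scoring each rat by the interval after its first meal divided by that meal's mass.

**1. Why should she test this score before using it?**

In freely fed male Wistar rats on chow in the light phase, calculated gut fullness predicts intervals better than this satiety ratio, although scatter is wide. Her strain and diet differ, so she cannot assume that advantage. If it holds, her score could mislead when exercise changes meal size.

**2. How would she calculate fullness?**

She measures the time T, in seconds, for x grams of her diet to clear, and fixes k = 2√x/T. Starting at zero after a long pause, she applies x_start = max(0, √x_previous_end − k × gap/2)² to each bout, then adds the grams eaten. The gap is the seconds since eating stopped.

**3. How does she choose?**

She reserves some controls. In the others, she calculates the ratio and fits all-meal lines with intercepts on meal size and on fullness. She then compares errors in the reserved rats. If nothing beats guessing the mean interval, she reports intervals and sizes separately. Otherwise she takes the best predictor, with ties going to the ratio and then meal size. If fullness wins, she repeats her analysis at 0.5 and 1.5 times k, and keeps the conclusions that hold throughout.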